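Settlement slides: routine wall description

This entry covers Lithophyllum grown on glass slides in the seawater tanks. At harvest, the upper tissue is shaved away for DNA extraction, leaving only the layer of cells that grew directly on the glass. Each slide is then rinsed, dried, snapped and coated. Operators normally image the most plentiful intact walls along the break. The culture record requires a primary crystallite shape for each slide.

1. Note which tissue is present. Choosing plentiful walls can mislead in a whole crust, because these are mostly perithallus, where rhomboidal plates often look granular. These slides retain only the cells on the glass, which are hypothallus, the preferred tissue. The normal practice is therefore sound.

2. Choose any well-exposed, undamaged stretch of the break. There is no perithallus to avoid and no need to search for overgrown conceptacles.

3. Focus on the outermost layer where two filaments adjoin. This holds the primary crystallites, whereas the radial rods and lumen lining are separate deposits.

4. Judge shape from crystallites that face the viewer, since a plate seen from the side looks like a rod.

5. Record the shape once several cells agree, because one patch may be unrepresentative. Add "hypothallus" so that later comparisons use matching tissue.

6. Check the score against the DNA identification when it arrives. Evidence on how clearly this tissue shows plates is limited and varies among laboratories, so our own cultures are a useful test.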